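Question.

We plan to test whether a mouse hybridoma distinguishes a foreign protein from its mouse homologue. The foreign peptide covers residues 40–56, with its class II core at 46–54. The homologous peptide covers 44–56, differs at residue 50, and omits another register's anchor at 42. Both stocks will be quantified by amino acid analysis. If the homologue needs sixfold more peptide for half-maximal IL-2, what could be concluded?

Model answer.

Unequal stock concentrations are the obvious worry, but amino acid analysis covers that. However, one sample retains more of its natural surroundings. A recognised part often works poorly without neighbours that add contacts or maintain its shape. A nanobody, for example, can bind two paired histones yet neither alone, so testing them singly rejects its true target.

Here the missing neighbours are residues 42 and 43. Their absence could make the homologue look weaker, exaggerating discrimination at residue 50. The difference cannot yet be assigned to that substitution.

Limited evidence shows that these positions, P-4 and P-3 counting back from the core, can themselves contribute severalfold to potency, probably through steadier MHC binding. Glycine padding restores only some of this. Keep the native flank through P-4 even though it contains a rival anchor, since removal can cost more than competition. Make both peptides as 42–56 with identical terminal chemistry, titrate them together, and compare EC50 and maximum.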